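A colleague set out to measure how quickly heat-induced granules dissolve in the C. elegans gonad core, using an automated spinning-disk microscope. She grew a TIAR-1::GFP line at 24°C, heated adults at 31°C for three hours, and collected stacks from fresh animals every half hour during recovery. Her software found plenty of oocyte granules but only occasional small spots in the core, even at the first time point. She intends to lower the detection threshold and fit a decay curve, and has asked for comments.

Adjusting the threshold is the normal response to low spot counts, but it cannot recover granules that never formed. These worms grew at 24°C, which nearly abolishes large heat-induced granules in the core regardless of the microscope. A looser threshold would admit noise and P granules, and the curve would describe those. The bright oocytes offer no reassurance, because warm-grown animals still make oocyte granules. They also induce hsp-16.2, so adding that reporter would not help.

She should repeat the time course with worms raised at 20°C.

1. Confirm that the label is usable at that temperature. If the transgene goes silent, replace it with endogenously tagged TIAR-1.
2. Maintain fed cultures at 20°C from hatching, with a thermometer on the shelf. Briefly cooling her current adults cannot be assumed to work.
3. Collect mid-L4s roughly two days after plating L1s, and age them for 18–20 hours more at 20°C.
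4. Immerse sealed, seeded plates at 31°C for three hours, reserving an unheated set.
5. Acquire the first stacks immediately, then sample animals recovering at 20°C for at least four hours, by about which time the granules should be gone.
6. Calibrate the software's size classes on pilot stacks of heated and unheated animals from the cooler cultures. Mask perinuclear P granules and analyze oocytes apart from the core.
7. Have it classify each core as containing large, small or no granules, and plot the large-granule fraction against time.

She should fit a curve only if it starts near nine in ten animals, with unheated controls near zero. If it starts low again, she should verify culture temperature and genotype before trying a harsher shock.

Only one laboratory's evidence supports this rearing effect, so imaging a 24°C batch alongside at time zero is worthwhile. She also should not describe her original worms as unprotected, since embryo viability can recover without large core granules.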